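Whenever recovery depends on how firmly something is held, what we collect can misrepresent what was there. Toxicologists rank fibres by counting immune cells rinsed from exposed mouse lungs. Long mineral fibres can give modest counts despite severe damage, possibly because congested regions release few cells. Tissue sections are needed before calling a fibre mild.

Cell biologists have the reverse difficulty. They count cells that have crawled through a porous membrane and cling beneath it. In long assays some drop off, so a drug that weakens attachment can appear to block migration. Both fields count one compartment while part of the target sits in another.

Now come with me to a lake.

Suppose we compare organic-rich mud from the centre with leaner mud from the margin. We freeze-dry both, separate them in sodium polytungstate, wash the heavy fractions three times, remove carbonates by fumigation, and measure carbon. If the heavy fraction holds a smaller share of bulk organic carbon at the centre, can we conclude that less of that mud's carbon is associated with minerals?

Notice that we measure only what stays put through a rinse. Samples that let go more readily will look poorer. Our pellet is the membrane, and our washings are the fallen cells. As in the lung, recovery may differ between the very groups being compared, so preparation could create the contrast.

In topsoils, repeated washing after a sodium-based separation mobilises organic matter. Three washes cost roughly a tenth of total carbon, and richer soils tend to lose more. For mud, that is a suspicion to test. Establish that the reagent carries no C or N, then prepare replicates from both sites unwashed, dried at about 50 °C. Multiply carbon concentration by pellet mass, salt included, and check the summed fractions against bulk mud. If washing made the contrast, it should vanish in these replicates. Base your conclusion on them.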